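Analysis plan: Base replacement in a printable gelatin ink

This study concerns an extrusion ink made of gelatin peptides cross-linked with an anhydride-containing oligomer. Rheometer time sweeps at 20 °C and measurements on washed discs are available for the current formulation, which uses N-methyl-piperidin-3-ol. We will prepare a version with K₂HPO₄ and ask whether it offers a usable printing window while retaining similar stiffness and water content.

The comparison will include only phosphate batches that were completely clear before oligomer was added. Concentrated K₂HPO₄ causes a temporary precipitate in peptide solution. Combining all the stocks at once would allow cross-linking around undissolved material, and we would wrongly attribute the resulting low, uneven stiffness to the base itself.

1. We will combine 800 µL of 37.5% (w/v) peptide with 200 µL of 0.52 M K₂HPO₄. This gives 104 mM phosphate in the premix, chosen for its longer working time. A reference formulation will use 0.87 M stock to give 174 mM.
2. Each premix will be mixed thoroughly for no less than 30 s and until all precipitate has redissolved. The operator will record mixing time and clarity. Cloudiness will not justify a smaller dose, since amine reactivity depends on the base. Any premix that fails to clear will be reported and left uncast.
3. We will add 1 mL of 7% oligomer in DMF as the final component, defining time zero, then vortex for 5 s and immediately load the mould, cartridge or rheometer.
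4. Time sweeps will provide the time to a storage modulus of 1 kPa. We will allow about three times the organic-base duration at 174 mM, and longer at 104 mM. This marker is neither a handling deadline nor a full cure, so test extrusions and discs will establish those.
5. The primary outcome will be swollen storage modulus relative to fresh organic-base controls. Secondary outcomes will be water content and salt-corrected dry mass after washing. Differences will be reported with confidence intervals, treating each independent batch as one replicate.
6. Any unexpectedly weak batch will prompt a review of its clarity record before other causes are considered.

Evidence for this mixing order is sparse, so comparability will be assessed separately at each phosphate level. Adding phosphate last is excluded on mechanistic grounds, because precipitate would be dissolving during the reaction.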